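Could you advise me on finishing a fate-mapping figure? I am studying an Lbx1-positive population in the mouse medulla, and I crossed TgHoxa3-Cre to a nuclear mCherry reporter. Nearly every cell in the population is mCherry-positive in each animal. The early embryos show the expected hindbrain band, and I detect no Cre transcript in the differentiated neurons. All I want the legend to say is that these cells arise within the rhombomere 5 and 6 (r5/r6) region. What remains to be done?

A lineage reporter can only reveal descendants of the territory where Cre was active, and for TgHoxa3-Cre that means r5 and rostral r6. Its omission of caudal r6 matters when neurons are unlabeled, because ruling out r5/r6 then takes a driver with full coverage, such as MafB-Cre. Your neurons are almost all labeled, so the omission cannot undermine your claim. Go ahead with the animals you have. Divide the double-positive cells by all Lbx1-positive cells in the population, plot one value per mouse, and state that the population arises within r5/r6.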